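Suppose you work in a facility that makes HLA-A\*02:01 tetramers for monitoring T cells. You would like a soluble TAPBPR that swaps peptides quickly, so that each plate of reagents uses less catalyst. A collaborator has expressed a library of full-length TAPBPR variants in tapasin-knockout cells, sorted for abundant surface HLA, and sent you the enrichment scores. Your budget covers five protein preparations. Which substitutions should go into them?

Most of us would take the top of the spreadsheet and combine the winners. But consider what those cells were selected for. With its own transmembrane domain and tail, TAPBPR lives largely in the ER and Golgi, among MHC-I molecules that include some still folding. Even TN6, a mutant that has lost binding to the folded form, rescues well there. We infer that it chaperones nascent molecules. Your tetramer reaction offers only folded ones, so these scores could send you after the wrong proteins.

The remedy is to change the anchor. Join the luminal domain to the transmembrane domain of HLA-G, and the protein reaches the surface. Now wild type rescues and TN6 does not.

Begin by verifying that contrast, since it rests on overexpression in one cell line. Test both proteins with both anchors, and compute mutant minus vector, divided by wild type minus vector. You want TN6 high with the native anchor and around zero in the chimera. If it rescues in both, you have no editing readout. For an inactive control in the native format, consider disrupting the protein core.

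Next, measure total and surface TAPBPR, because a dim cell may reflect how much protein there is and where it sits.

Then rebuild the interface library in the chimera and collect the bright cells. Here your collaborator's spreadsheet becomes useful: look for substitutions that enrich more in the chimera than they did there. Prefer positions that tolerate mutation, and look closely near the α2 helix of MHC-I.

Only now do you spend your five preparations, reserving one for wild type. Give the purified ectodomains HLA holding a moderately stable placeholder that rarely exchanges unaided, and watch a fluorescent peptide load by polarization. Fit one exponential per catalyst concentration, plot the apparent rates against concentration, and choose the steepest slope. Good combinations can be tens of times faster.

Finally, repeat the controls for any new allotype. With HLA-A\*01:01, even the wild-type chimera gives no rescue.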